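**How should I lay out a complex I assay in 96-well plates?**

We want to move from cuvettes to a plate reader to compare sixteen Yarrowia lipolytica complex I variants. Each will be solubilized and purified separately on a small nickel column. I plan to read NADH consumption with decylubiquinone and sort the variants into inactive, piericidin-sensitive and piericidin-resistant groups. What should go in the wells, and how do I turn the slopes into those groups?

**Best answer**

The usual first layout is NADH in every well, with an enzyme-free blank subtracted. That blank misses the main problem. The alternative dehydrogenase NDH2 can co-purify with Yarrowia complex I, and it oxidizes NADH with little sensitivity to piericidin. Inactive variants carrying it land in your resistant group. Carryover differs widely between preparations, so no single correction will serve all sixteen.

Use deamino-NADH (dNADH) as the donor. Complex I oxidizes it and NDH2 uses it poorly, which largely removes the false rate whichever instrument you use.

1. Fill the wells with 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin, 0.15% CHAPS and 200 µM decylubiquinone, all as final concentrations.
2. Add enzyme to 0.5 µg/mL. Give every variant replicate wells with and without 1 µM piericidin A, and put wild type under both conditions on each plate.
3. Bring the plate to 32 °C and start the reactions with 200 µM dNADH.
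4. Read 340 and 380 nm repeatedly, and fit the initial linear fall in their difference.
5. Divide the decrease per minute by 4.81 mM⁻¹ cm⁻¹ and by the liquid path length in centimeters to obtain mM per minute. Use the path length for your fill volume. Divide again by 0.0005 mg/mL for µmol per minute per mg.
6. Use inhibited wild type as the baseline, since dNADH leaves a small background.

Hold back any variant that stays above this baseline in the presence of piericidin. Test it and wild type with both donors, with and without inhibitor, and investigate a persistent dNADH rate as either true resistance or a flavin-site side reaction.

Sort the rest on their dNADH slopes, scoring those at baseline in both conditions as inactive and those that piericidin brings down to baseline as active and sensitive.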